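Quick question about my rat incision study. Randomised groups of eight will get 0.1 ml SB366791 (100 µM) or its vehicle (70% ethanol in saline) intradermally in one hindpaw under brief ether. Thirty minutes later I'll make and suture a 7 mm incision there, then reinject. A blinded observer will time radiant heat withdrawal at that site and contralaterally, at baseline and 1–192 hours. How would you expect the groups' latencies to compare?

Your readout needs living heat-sensitive nerve endings in the patch of skin under the beam. Ordinarily, incision sensitises them and shortens withdrawal latency, and a TRPV1 antagonist such as SB366791 should partly reverse that. However, anything that destroys those endings also lengthens latency.

Consider what would happen with no active drug at all. Ethanol at 70% is a neurolytic and tissue-fixing concentration, and 0.1 ml is a large intradermal volume for a rat paw, enough to cover much or all of a 7 mm incision site. It would have to be diluted severalfold almost immediately to be harmless, which is unlikely in a dermal bleb, and you give it twice. I would expect intense initial irritation followed by local denervation and probably necrosis, with an inflamed, possibly hypersensitive margin. Matching the vehicle doesn't rescue the comparison, because the antagonist cannot reduce signalling from endings that no longer work. The opposite paw won't control for this local injury either.

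Residual ether could alter the earliest readings, but brief exposure should have largely worn off by an hour, and it would affect both paws in both groups. It is minor by comparison.

I would therefore expect little or no consistent difference between groups. Both will probably show prolonged or erratic latencies at the injected site, possibly reaching cutoff and lasting through 192 hours, instead of the usual early fall and gradual recovery. Contralateral latencies should stay near baseline. That would say little about TRPV1, and I wouldn't run it as written, for welfare reasons too. Reformulate in a low-solvent vehicle, such as about 1% DMSO with a little Tween 80 or cyclodextrin in saline, and confirm that the drug stays dissolved. Then check against saline that the vehicle preserves both normal heat withdrawal and incision-induced hyperalgesia.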